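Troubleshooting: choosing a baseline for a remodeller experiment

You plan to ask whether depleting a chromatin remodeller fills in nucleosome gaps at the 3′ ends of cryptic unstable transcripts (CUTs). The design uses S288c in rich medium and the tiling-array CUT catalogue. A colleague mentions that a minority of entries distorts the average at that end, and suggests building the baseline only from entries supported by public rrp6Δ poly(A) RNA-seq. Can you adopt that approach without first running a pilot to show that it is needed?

Yes. For this catalogue, strain and medium, the effect is established. RNA-seq leaves about a fifth of the entries unrecovered, and the weak 3′ dip comes chiefly from them. CUTs called from RNA-seq lack a distinct dip. With a pooled baseline, you could measure a change in that minority and report it as a response of CUTs generally.

To build the baseline, take the stranded wild-type and rrp6Δ replicates from GSE74028. Convert them to coverage per ten million mapped reads, average within each strain, and compute (rrp6Δ + 1)/(wild type + 1) base by base. Segment with a hidden Markov model, such as one with a background state and a chain of nine identical CUT states tuned to about twofold or higher.

Clear away calls from snRNAs, snoRNAs, rRNAs and genotype differences, and the entries they overlap. Combine same-strand calls within 450 bp, then remove any shorter than 100 nucleotides or in the lowest third of nonzero mean mutant coverage. Accept an entry when the overlap with a call reaches 25% of either one's length.

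Profile accepted and remaining entries separately, in 500 bp windows at both ends, for control and depleted cells. Compare RNA coverage and fold change as well. The remaining group is expressed comparably in wild type but hardly stabilised, so mistaken annotation is the likeliest source of its dip, although individual members may be true CUTs. Redraw the profiles with independently mapped 3′ ends and without entries close to gene ends, to see whether either accounts for the contrast.

Expect a flat 3′ baseline for the accepted set. That might be a consequence of Nrd1-Nab3-Sen1 termination, or it might be real gaps averaged over ill-defined ends, so it supports only the statement that there is no well-defined depletion.

Skip the pilot, fix the two groups before examining the depleted cells, and judge the remodeller's effect on CUTs from the accepted group alone.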